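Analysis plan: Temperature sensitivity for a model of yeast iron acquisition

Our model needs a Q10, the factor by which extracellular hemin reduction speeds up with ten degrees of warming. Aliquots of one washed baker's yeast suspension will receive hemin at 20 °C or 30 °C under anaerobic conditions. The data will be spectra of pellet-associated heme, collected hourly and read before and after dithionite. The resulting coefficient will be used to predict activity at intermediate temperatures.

Limit the cells' exposure to 10% pyridine in 0.2 M NaOH for 1–2 minutes, then remove them by centrifugation before topping up to 20% pyridine. Keep everything anoxic. Ferrous readings change little after extraction at 10–20%, even with hydroxide, but creep upward with the traditional 40%, plausibly from lysis. That bias has no established size and need not cancel between temperatures, so verify that successive scans match.

Next, regress percent reduced (100 × A557 before dithionite / A557 after) on incubation time. Divide the 30 °C slope by the 20 °C slope to obtain Q10.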